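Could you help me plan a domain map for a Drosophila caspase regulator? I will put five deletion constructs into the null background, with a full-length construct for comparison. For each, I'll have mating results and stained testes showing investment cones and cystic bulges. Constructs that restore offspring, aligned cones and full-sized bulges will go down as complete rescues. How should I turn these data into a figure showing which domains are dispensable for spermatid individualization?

Your definition of complete rescue rests on three signs that can all appear while about half the cysts individualize defectively. That combination is known from one mutant, and its frequency is unknown, but it could make a necessary domain look dispensable.

Examine each apparent rescue by electron microscopy beside matched full-length males. In mature cysts, score whether each spermatid has its own membrane and, separately, whether cytoplasm remains. If either fault clearly exceeds the control level, mark the rescue incomplete. Until then, label those constructs "fertile, cones look normal" and leave "dispensable" off the figure.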